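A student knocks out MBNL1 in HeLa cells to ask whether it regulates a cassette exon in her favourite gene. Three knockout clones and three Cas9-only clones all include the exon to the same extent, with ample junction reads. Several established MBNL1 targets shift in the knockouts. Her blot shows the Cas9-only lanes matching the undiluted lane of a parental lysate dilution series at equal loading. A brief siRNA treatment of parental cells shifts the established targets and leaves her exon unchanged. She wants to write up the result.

1. The controls contain as much MBNL1 as the parental cells. Why does that matter?

Selected clones can retain a band while expressing far less protein, so that comparison with a knockout reveals only the most sensitive targets.

2. Could that explain her unchanged exon?

No. Her comparison spans the full range from normal expression to none. Established targets respond, and acute depletion agrees.

3. What should she report?

She should give the ordinary reading, that MBNL1 has little influence on this exon in HeLa cells under these conditions.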